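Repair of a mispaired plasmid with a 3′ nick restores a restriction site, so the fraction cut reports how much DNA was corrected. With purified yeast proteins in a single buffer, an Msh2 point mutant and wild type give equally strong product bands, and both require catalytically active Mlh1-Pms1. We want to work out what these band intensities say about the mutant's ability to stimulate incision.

Each signal is background B plus endonuclease-dependent repair at total salt s. Subtracting B from mutant and wild-type signals gives R(s) = (M − B)/(W − B). Salt can affect the proteins unequally, so it does not cancel. Thus R can equal one at 100 mM KCl yet collapse at 140 mM, although all this repair requires incision. Therefore measure R at both totals, including storage buffers, using identical totals for repair and direct nicking. Falling R reveals a hidden defect. The upper value is provisional, so lower it if wild type suffers.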